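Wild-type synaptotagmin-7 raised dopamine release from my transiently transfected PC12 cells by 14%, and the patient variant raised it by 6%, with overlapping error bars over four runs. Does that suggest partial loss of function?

Not yet. Those results could fit normal function, partial loss or complete loss, because a 14% wild-type effect leaves very little room to resolve an intermediate one.

- Calculate the variant minus wild-type difference within each run, with its confidence interval, since overlapping error bars don't test paired data.
- Untransfected cells probably dilute your signal. Cotransfect a secretion reporter such as human growth hormone and measure the percentage released, or use amperometry on fluorescently marked cells.
- Check that both proteins have similar expression and localisation.

If the window stays small, compare rescue in cells depleted of endogenous synaptotagmin-7, including a calcium-binding mutant as a loss-of-function control. Use your current variability to set the number of runs beforehand.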